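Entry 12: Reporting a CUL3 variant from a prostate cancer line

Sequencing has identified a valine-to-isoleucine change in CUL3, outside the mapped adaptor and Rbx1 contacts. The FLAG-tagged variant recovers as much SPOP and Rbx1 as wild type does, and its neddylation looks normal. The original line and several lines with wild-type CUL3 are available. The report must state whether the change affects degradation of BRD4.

Withhold the word "neutral" for now. A conservative change can preserve assembly yet weaken substrate capture, so these checks could suggest full activity where there is none. The evidence for this is narrow, and your variant needs its own test.

1. Express empty vector, wild type and variant with matched SPOP and matched cullin levels, at a nonsaturating dose where wild type clearly lowers BRD4. From normalized BRD4 signals, calculate (vector − variant)/(vector − wild type). One means normal activity, and zero means none.

2. Measure the binding that the FLAG pulldown missed. Briefly inhibit the proteasome to equalize BRD4 inputs, precipitate SPOP, and compare BRD4 per recovered SPOP in all three conditions. A lower value with the variant than with wild type suggests poor recruitment.

3. Deplete CUL3 and SPOP separately in the original and wild-type lines. If effective depletion raises BRD4 only in the wild-type lines, the pathway is probably already inactive in yours.

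4. Confirm altered turnover with half-life, ubiquitination and mRNA measurements, including a degron-mutant control.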